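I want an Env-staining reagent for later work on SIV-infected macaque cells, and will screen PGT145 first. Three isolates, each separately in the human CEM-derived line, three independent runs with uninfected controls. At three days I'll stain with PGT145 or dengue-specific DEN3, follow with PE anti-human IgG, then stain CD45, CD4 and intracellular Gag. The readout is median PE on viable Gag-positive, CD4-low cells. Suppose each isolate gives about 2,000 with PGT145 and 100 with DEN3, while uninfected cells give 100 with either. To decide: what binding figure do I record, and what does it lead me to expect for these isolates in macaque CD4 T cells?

Let's follow Env from synthesis to the PE signal. It folds, trimerises and acquires glycans in the ER, and those glycans are processed in the Golgi. PGT145 recognises the trimer apex through both protein and glycan contacts, so we should ask whether a human line could create a site that macaque cells lack. The sequence and glycosylation sites are encoded by the virus, and both hosts are primate T cells with very similar processing machinery. Differences in glycan trimming could shift brightness, but erasing a twentyfold signal for all three isolates would take a much larger change than we have reason to expect.

At the surface, some Env is internalised, some leaves in virions and some sheds gp120. We stain what remains, before permeabilisation. Could shed gp120 or virions stuck to CD4 account for the signal? PGT145 strongly prefers intact trimers, and we gate on Gag-positive, CD4-low cells, so captured material should contribute little.

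Finally, the PE secondary reports any human IgG left on the cell, including antibody held nonspecifically. That would have to explain 1,900 units, yet DEN3 on infected cells and PGT145 on uninfected cells both sit at 100.

So we record a background-subtracted median PE of about 1,900 for each isolate, or twentyfold over DEN3, keeping the raw values alongside. We expect PGT145 to stain macaque CD4 T cells infected with all three isolates, and can take it forward. The exact brightness won't necessarily transfer, because it depends on surface Env levels, cell size and instrument settings.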